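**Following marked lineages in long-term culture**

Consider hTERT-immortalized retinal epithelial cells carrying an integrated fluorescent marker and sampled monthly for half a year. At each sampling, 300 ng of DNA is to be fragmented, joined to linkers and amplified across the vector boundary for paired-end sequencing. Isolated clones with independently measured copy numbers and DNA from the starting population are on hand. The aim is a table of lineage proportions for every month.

A reliable table depends first on retaining every real site and then on counting in a way that accommodates large clones.

Identity filtering does not discard reads evenly. A lineage contributes the same flanking sequence repeatedly, and if that sequence disagrees with the reference, a 95% BLAT requirement may remove almost the whole lineage. The remaining proportions grow to fill the gap and still look plausible. Separately, molecules from an abundant lineage often break at identical positions. Counting lengths can therefore reduce a three-quarters share to roughly half, despite maximum-likelihood correction.

**Library.** Build a unique molecular identifier (UMI) into the linker, for example a fixed anchor between two blocks of six random bases. Discard reads with a mismatched anchor, and record the identifier before trimming.

**Mapping.** Align pairs using BWA-MEM and impose no whole-read identity threshold. The three genomic bases adjoining the vector must match exactly, and 60 aligned bases is a conservative minimum. In repeats, accept only high mapping quality, as calibrated on controls. Tabulate ambiguous placements separately, because clustering them can manufacture large false sites. Combine positions within about seven bases, checking that wider windows barely change the site count.

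**Counting.** A site's abundance is its number of distinct UMIs divided by that number summed over all sites. Tabulate read and fragment shares alongside it. When the top site's fragment share lags far behind both, suspect saturation. Without UMIs, reads provide a useful check on large clones, subject to PCR bias.

**Calibration.** An isolated clone with k insertions should yield k major sites of about 1/k each. Mix a single-copy clone into starting DNA across 0–100%, including 50% and 75%. Select the settings with the lowest mean squared error, examine each clone for losses, and apply those settings to every month. Where BLAT is obligatory, try 95%, 80% and no cutoff with its internal threshold relaxed, and examine sites that change sharply. Removing the cutoff adds noise and running time and may still miss sites.

**Scope.** These failures are documented in only one cell line, and divergence remains an unproven explanation. Strict identity serves most clones, and fragments can equal or outperform UMIs at 1–10% abundance.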